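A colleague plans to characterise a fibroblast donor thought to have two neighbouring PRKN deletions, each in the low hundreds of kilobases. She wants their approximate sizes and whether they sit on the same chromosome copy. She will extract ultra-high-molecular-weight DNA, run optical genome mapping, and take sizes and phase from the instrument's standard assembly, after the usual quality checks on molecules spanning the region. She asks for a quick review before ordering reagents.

The plan is sound. Paired PRKN deletions cause trouble when long sequencing reads are called with default Sniffles, whose coverage filter can discard the larger one and leave an apparent carrier. That situation calls for a relaxed rerun and a look at read depth. Her calls will come from optical maps, so the filter never touches them. Optical mapping detects deletions of this kind and shows which allele carries each, which answers both of her questions. She should order the reagents and report size and phase from the mapping calls as planned.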